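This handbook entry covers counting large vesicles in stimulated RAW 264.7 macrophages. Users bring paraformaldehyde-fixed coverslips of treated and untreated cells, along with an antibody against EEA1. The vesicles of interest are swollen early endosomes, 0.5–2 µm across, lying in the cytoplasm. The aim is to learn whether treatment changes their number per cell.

Use the standard protocol. Detergent causes vesicles to be washed away when they are extracellular and loosely attached to the surface of fixed cells, and staining inside those calls for a very dilute mixture. These endosomes are within the cell, held in cross-linked cytoplasm, so that kind of detachment does not apply.

1. Permeabilize with 0.1% Triton X-100 in PBS for 10 minutes at room temperature, because the antibody needs access throughout the cytoplasm.
2. Wash three times in PBS to clear the detergent.
3. Block with 5% serum for 30 minutes to limit nonspecific binding.
4. Incubate with primary and then secondary antibody for an hour each, washing after both to reduce background. Include an isotype control to show what nonspecific signal looks like.
5. Add DAPI so that individual cells are easy to identify.
6. Acquire z-stacks through whole cells, since endosomes lie at different depths.
7. Count EEA1-positive structures with the same size and intensity thresholds in both groups, so that the counts per cell can be compared directly.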